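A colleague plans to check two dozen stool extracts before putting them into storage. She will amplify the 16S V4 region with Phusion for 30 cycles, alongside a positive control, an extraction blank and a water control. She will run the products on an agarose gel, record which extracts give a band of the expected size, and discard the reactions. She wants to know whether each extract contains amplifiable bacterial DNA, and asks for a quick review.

Reaching for a high-fidelity enzyme and running 30 cycles is the usual approach, and its weakness is that accurate copying does not guarantee few chimeras. Phusion can produce several times more of them than AccuPrime in a simple V4 mixture. When the products are sequenced to list or count taxa, those that escape the software can be mistaken for organisms, and it pays to compare enzymes on a mock community.

These products, however, go onto a gel and then into the bin. Nobody will read their sequences. A chimera of two V4 fragments is about the same length as either parent, so it runs in the same band, and it can only form if amplifiable template was there in the first place. It cannot alter the yes-or-no answer.

Her controls cover the relevant risks. The positive control shows that the reaction works, and the two negatives reveal contamination. She should go ahead unchanged and pass each extract that gives the expected band while the negatives stay clear.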